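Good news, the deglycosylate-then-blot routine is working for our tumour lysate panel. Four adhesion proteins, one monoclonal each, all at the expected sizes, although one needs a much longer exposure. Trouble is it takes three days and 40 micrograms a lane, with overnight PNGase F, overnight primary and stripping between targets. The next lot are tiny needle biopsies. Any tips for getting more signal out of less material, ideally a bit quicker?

The biggest gain is to stop stripping, which costs both time and antigen. Cut the membrane by size and probe the pieces in parallel. For targets that run close together, use fluorescent secondaries specific for species or IgG subclass, keeping the weak one on high-sensitivity ECL.

Aim for 5 to 10 micrograms in the narrow lanes of a 15-well gel, transferred to low-fluorescence PVDF. Lyse each biopsy in just 30 to 50 microlitres in a low-binding tube, and skip cleanup steps.

For speed, denatured lysate usually needs only an hour with PNGase F at 37°C, provided NP-40 is in excess over SDS, and rapid formulations take about ten minutes. Give the three strong primaries one to two hours at room temperature and leave only the weak one overnight. You should finish the next morning.

Before using a biopsy, try this on 20, 10, 5 and 2.5 micrograms of spare lysate, with an overnight digest alongside. That shows your detection limit and whether the short digest is complete. Normalise to total protein, watching for bloody cores, which inflate it.

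If the weak target drops out, try a polymer HRP secondary or another clone. Check it on undigested lysate too, since PNGase F converts glycosylated asparagines to aspartate, which may weaken binding if the epitope spans one. If the undigested signal is clearly stronger, choose a clone that binds away from those sites.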